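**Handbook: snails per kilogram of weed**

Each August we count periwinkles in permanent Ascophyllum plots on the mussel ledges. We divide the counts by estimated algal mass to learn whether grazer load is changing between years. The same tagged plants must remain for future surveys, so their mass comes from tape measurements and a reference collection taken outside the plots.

1. Measure length and girth, taking girth 2–3 cm above the holdfast. Maximum girth calibrates better, but trapped mussels swell it, making grazer load look falsely low.
2. Never separate shoots bound by mussel threads, because they break.
3. Measure about 200 reference plants identically, then clean and weigh them. Regress ln(mass) on ln(length × girth), since basal girth needs its own equation.
4. Divide counts by bias-corrected plot mass, because individual estimates are noisy.
5. Log fouling and repeat some readings, as this precaution rests on unquantified field experience.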